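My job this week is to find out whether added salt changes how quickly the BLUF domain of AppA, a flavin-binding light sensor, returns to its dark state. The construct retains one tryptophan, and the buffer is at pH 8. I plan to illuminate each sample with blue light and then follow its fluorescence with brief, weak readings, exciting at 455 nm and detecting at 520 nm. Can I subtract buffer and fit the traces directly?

These traces arise because the flavin absorbs blue light and emits green, with a brightness that changes as the dark state returns. I recall that this domain gives substantial emission near 345 nm even with every tryptophan replaced, which is why claims about one tryptophan need a tryptophan-free control. But that happens with 295 nm excitation. I am exciting at 455 nm, where neither tryptophan nor tyrosine absorbs, and my conclusion rests on the flavin alone. I will subtract buffer, fit the recoveries and compare the rates.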